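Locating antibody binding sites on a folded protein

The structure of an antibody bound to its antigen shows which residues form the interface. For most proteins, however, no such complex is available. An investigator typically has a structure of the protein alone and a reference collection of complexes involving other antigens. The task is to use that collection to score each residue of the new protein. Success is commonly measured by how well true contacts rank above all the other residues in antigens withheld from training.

Begin by defining the background as every antigen residue outside the epitope, including the protein's interior. Epitope residues are those within 4 Å of the antibody. After down-weighting redundant sequences and adding pseudocounts, assign each amino acid the value L(a) = log[p_epitope(a)/p_background(a)]. Score a position by summing these values within a Cα radius k, with weight 1 − 0.8d/k at distance d. A radius near 22 Å is a sensible start for tuning within training folds separated by homology.

The interior belongs in the background because epitopes differ much more from cores than from ordinary surface. The sum therefore largely measures how surface-like a region's composition is, a property that evaluation over all residues rewards. Restricting the background to accessible residues weakens this signal. Geometric exposure does not wholly replace it, probably because composition captures features of a region that geometry misses. Exposure is best treated as a small supplement, worth about 0.01 in AUC.

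This reasoning does not settle the case where only exposed residues are ranked. There, both backgrounds should be tested by surface-only AUC.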